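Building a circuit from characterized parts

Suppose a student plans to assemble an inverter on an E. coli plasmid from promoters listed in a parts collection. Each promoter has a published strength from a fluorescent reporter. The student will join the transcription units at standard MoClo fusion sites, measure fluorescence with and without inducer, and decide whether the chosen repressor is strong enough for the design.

A poor switching ratio could lead the student to reject a perfectly good repressor. The promoter driving it may simply have weakened, because a different four-base scar immediately upstream can alter expression by more than a factor of ten. J23100 and pBAD both show this behavior, while pTet shows little of it.

The remedy is to equip every promoter, pTet included, with an experimentally selected spacer. First define a reporter target, such as tenfold induction. Pick a scar, and introduce 36 random bases between it and the promoter through inverse PCR and blunt ligation. The two primers are phosphorylated, and each contributes 18 degenerate bases at its 5' end. Examine about two 96-well plates of clones per promoter by flow cytometry, testing regulated promoters in both states with their regulator present. Matches are retested, sequenced and thereafter used as indivisible spacer-promoter parts.

Selection is essential, since spacers designed to be neutral may pass reporter tests yet perform inconsistently in circuits. Judge the repressor only after assembling and measuring the insulated inverter.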